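An insecticide tester might reasonably assume that a fully dissolved compound, dropped onto an insect, has been delivered. Yet a greasy compound can seem harmless to citrus psyllids until a trace of detergent is included, which probably helps it spread over and enter their waxy surface.

Embryologists face something similar. Staining a whole mouse embryo for RNA can miss faint expression in the dense tissue of the face, even while the limbs stain well. Frozen slices reveal it, possibly because the probe gets in more easily.

In both cases, a negative that appears to describe the target may only describe the route to it.

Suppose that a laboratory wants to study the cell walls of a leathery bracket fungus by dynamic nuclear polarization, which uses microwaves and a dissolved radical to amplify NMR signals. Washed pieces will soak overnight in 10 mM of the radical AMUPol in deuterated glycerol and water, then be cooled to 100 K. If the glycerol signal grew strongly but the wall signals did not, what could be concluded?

Here again, something applied outside must act within tough material, and failure to enter would mimic failure to work. The radical stands in for the insecticide or probe, and the wall for the wax or facial tissue. Bright glycerol, like a stained limb, shows only that the method works somewhere else. Declaring these walls unsuitable could mean discarding a useful technique.

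The remedy cannot be borrowed from insects or embryos. Fungal mycelium can show no amplification after any amount of mixing, yet gain about 30-fold when ground in the radical solution, probably through closer contact with the wall. This is known from one fungus, so for brackets it is a suspicion to test. The laboratory should grind about 5 mg of moist tissue in 50 µL of the solution for 10–15 minutes, then compare the wall sugar peaks at 99–105 ppm with microwaves on and off. A clear gain over the soaked pieces would show that preparation was the limit.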